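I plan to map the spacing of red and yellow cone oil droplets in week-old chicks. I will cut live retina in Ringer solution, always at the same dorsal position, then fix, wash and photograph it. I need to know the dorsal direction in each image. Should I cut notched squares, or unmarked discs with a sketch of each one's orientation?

Regional variation in cone density is the usual concern, but your constant sampling position deals with that.

Cutting unfixed tissue does give it time to react, and such reactions mislead whenever they alter the property being measured. In chick retina, corners tend to set off spreading depression, a wave that suppresses light responses. People recording those responses therefore use rounded pieces that have never folded.

Your squares may well have waves too. But droplet colours and the arrangement of cones were established long before dissection, and a passing depolarisation will not reshuffle them. Use the squares, with one off-centre notch on the dorsal edge, which will preserve orientation through the washes. Fix and photograph as planned.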